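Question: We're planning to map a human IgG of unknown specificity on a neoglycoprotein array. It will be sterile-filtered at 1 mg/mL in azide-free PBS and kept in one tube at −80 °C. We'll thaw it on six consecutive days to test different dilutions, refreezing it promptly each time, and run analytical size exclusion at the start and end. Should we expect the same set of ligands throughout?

Best answer: People will warn you about microbial growth without azide, but a sterile-filtered stock that spends nearly all week frozen gives it little opportunity.

Look instead at how your sample accumulates stress as the series proceeds. A protein injured a little at every step can gradually gain interactions, probably through aggregation or partial unfolding. These can favor particular surfaces, so they pass for recognition.

In your design, every new dilution also comes with another freeze–thaw cycle. Later runs may pick up spots that earlier ones lacked, and you could mistake these for weak ligands revealed by a better dilution. With no known specificity to compare against, you might even name one as the target.

So don't rely on a constant list. Freezing IgG in PBS alone can create false, selective-looking signals, even if your two chromatograms are nearly identical. The evidence comes from few antibodies, but prevention is cheap.

Measure concentration and save an unfrozen reference. Then add either one volume of 1 M trehalose to four of antibody (0.2 M final), or one of 10% BSA to nine (1% final). Choose trehalose if you want that last chromatogram. Quickly freeze a separate aliquot for each day. Run an identically prepared anti-protein antibody too, and let the array tell you about quality: watch dinitrophenylated BSA and the Kdo trisaccharide, and withhold any assignment that rests only on such artifact-prone spots.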